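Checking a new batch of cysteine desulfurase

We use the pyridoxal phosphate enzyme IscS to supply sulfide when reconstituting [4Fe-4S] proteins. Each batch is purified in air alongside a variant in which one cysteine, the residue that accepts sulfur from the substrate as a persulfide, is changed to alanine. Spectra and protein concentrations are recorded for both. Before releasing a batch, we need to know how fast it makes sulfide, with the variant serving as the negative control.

A single cysteine substitution is an unreliable control when that residue is one of several ligands sharing a cluster. Reconstitution can sometimes refill the weakened site and give substantial activity, which calls for spectra before and after loading and for multiple substitutions. Here the replaced cysteine is the catalytic nucleophile. Added iron and sulfide cannot restore its role, so use the single variant in the normal way.

1. Compare the two spectra for the pyridoxal phosphate band. Both proteins should be yellow, because the substitution leaves the cofactor attachment intact. Color in the variant does not imply turnover.

2. Dilute both proteins to the same concentration in the same buffer. Equal loading makes the variant a fair measure of background from the preparation.

3. Set up wild-type, variant and enzyme-free reactions in triplicate, with equal DTT in each. DTT releases sulfide from the enzyme's persulfide, and the enzyme-free tubes reveal reagent background.

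4. Start the reactions with L-cysteine, cap the tubes at once, and incubate them at one temperature. Hydrogen sulfide escapes from open tubes.

5. Stop separate tubes at several times and trap the sulfide with zinc acetate. A time course lets you choose an interval over which production is linear.

6. Develop methylene blue with acidic dimethyl-p-phenylenediamine and ferric chloride, and read at 670 nm. Prepare sulfide standards in the reaction buffer, because thiols affect color yield.

7. Confirm that the variant lies close to the enzyme-free blank. If it does not, check for carryover or copurified host desulfurase, since either supplies active enzyme.

8. Subtract the variant's rate from the wild-type rate and divide by the amount of enzyme. Record this specific activity on the batch sheet so that users can calculate how much to add.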